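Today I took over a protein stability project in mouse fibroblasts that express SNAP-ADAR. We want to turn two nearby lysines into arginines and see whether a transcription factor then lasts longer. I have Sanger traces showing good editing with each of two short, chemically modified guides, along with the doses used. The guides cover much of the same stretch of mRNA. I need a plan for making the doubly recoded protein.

An edit remains after its guide has gone, and guides like these seem to bind only briefly. Resisting nucleases does not mean sitting on the transcript. Staggering them or ordering one guide for both lysines would therefore cost time for a problem I may not have.

I will put both in one transfection mix at their validated doses. The support for this is narrow and comes from human cells, so I will also pair each with a non-overlapping, enzyme-recruiting guide at the same total dose. After sequestering leftover guides with complementary DNA, I will reverse-transcribe, amplify, and calculate G/(A+G) from the peak heights. A loss confined to the overlapping pair would justify staggering or redesign. A loss with any partner would send me to a dose titration.

I need both arginines in one molecule, and bulk yields p and q only place that fraction between max(0, p+q−1) and min(p, q), so I will sequence individual amplicons. For the protein assay, I will repeat the transfection at 48 hours and start near 72, adjusting for turnover.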